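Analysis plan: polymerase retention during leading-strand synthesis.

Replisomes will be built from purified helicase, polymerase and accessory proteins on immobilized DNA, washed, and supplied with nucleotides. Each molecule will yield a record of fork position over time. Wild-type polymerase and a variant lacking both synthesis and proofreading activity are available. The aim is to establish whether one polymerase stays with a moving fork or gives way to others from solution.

Compare inactive with active polymerase at matched concentrations, and refer both to forks given no free polymerase. An inactive-versus-buffer comparison is insufficient because the variant may bind and stabilize the helicase, offsetting or reversing any shortening.

The primary outcome will be uninterrupted run length. A pause is at least three seconds below one tenth of the mean rate. Resolution will be estimated from inactive tethers, and unresolved bins will be omitted from exponential fits. Fold changes will be treated cautiously if the baseline approaches that limit.

Shorter runs with the variant than with wild type will count as evidence for exchange. Similar lengthening with both will suggest noncatalytic stabilization, to be checked by adding the variant to helicase alone.

Total length across pauses will be reported separately, since replacement after spontaneous departure can affect it without cutting any run short. Restarts with only the variant in solution will indicate that the original enzyme stayed.

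Polymerase lifetime without helicase will not be used to infer exchange. A negative finding will apply only to the strand and concentrations tested.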